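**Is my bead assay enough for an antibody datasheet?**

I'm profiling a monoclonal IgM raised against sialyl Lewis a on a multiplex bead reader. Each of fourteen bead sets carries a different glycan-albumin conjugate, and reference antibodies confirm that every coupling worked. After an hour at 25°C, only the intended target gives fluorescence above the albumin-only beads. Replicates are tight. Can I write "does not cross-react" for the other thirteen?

**Best answer:** Not yet, because all thirteen were offered in just one form. On beads, as on plates, recognition can depend on the linker, underlying sugars and glycan density. Your IgM may need a presentation that the reference antibodies can do without.

Build a matching polyacrylamide set, for example with biotinylated conjugates on streptavidin beads, and include glycan-free polymer. Record spacers and loading, and verify attachment. Titrate the IgM against both sets at 25°C and 4°C, where weak interactions sometimes emerge. Subtract each set's own blank and compare glycans within that set.

Then stain glycosyltransferase-transfected cells displaying the likeliest cross-reactants, alongside empty-vector cells, for supporting evidence. Check any new hit by competition with soluble conjugate, beginning around 400 µg/ml, using a non-binder as control.

Specific, repeatable binding on either carrier belongs on the datasheet with its conditions. Reserve "no detectable binding" for glycans that fail throughout with working controls. Direct evidence for carrier effects is slim and does not establish either carrier as better, so you need the paired run to find out for your antibody.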